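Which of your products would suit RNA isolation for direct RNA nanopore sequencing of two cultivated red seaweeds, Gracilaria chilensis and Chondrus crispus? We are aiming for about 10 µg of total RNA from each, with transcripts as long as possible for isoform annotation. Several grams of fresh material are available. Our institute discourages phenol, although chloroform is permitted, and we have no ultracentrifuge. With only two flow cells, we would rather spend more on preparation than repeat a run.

I don't have a product range, but I would start Gracilaria on guanidine lysis and a silica column, and Chondrus on CTAB and LiCl. Neither needs phenol or an ultracentrifuge. Agar producers tend to give more RNA, in better condition, with rapid RNase inactivation and little handling, while carrageenan-rich Chondrus can yield more with CTAB. Results vary with species and batch, so pilot both methods in triplicate and choose the most intact RNA among those yielding enough.

1. Rinse and blot clean young tips, then grind 2 g per species under liquid nitrogen. Keep spare tissue at −80 °C.
2. For Gracilaria, use a standard guanidine-based plant kit, such as Qiagen's RNeasy Plant Mini, across several columns at the recommended load, then go to step 6. Kits specialised for polysaccharide-rich plants can yield poorly here.
3. For Chondrus, add 20 mL of 2% CTAB, 2% PVP, 2 M NaCl, 100 mM Tris (pH 8) and 25 mM EDTA, with fresh 2% mercaptoethanol. Mix for 15 minutes at room temperature, since heat dissolves more polysaccharide. Dilute with more buffer if it is viscous.
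4. Extract twice with an equal volume of chloroform:isoamyl alcohol (24:1), spinning at 12,000 g for 15 minutes.
5. Add a third of a volume of 8 M LiCl and leave overnight at 4 °C. Spin cold for 30 minutes, wash with 75% ethanol and dissolve in water.
6. Treat with DNase, then clean up with Zymo RNA Clean & Concentrator or NEB Monarch RNA Cleanup. Pool preps if you fall short of 10 µg.
7. Look for sharp rRNA peaks, a 28S/18S ratio of at least 1.0, A260/280 near 2.0, A260/230 of 2.0 to 2.2, and agreement between Qubit and NanoDrop. Trust the trace over the RIN, which algal plastid rRNA can distort.

Oxford Nanopore's RNA004 protocol calls for about 1 µg of total RNA or 300 ng of poly(A) RNA, though check the current version. Since 10 µg may provide less poly(A) RNA than that, aim for 30 to 50 µg if you plan to enrich. Before committing either flow cell, confirm that oligo(dT)-primed RT-PCR amplifies a transcript several kilobases long from each prep.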